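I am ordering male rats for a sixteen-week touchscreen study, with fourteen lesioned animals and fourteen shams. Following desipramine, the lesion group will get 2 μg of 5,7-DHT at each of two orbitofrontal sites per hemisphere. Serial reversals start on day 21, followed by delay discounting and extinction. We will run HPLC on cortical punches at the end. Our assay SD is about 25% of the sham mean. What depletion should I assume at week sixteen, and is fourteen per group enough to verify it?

Orbitofrontal serotonin can recover completely within about three months of a local 5,7-DHT infusion, even after falling by roughly 80% at three weeks. The cell bodies in the raphe are mostly spared, and their axons probably grow back. Assume approximately no depletion at week sixteen. Even a 10-point residual would take about a hundred rats per group with your variance, and no sample can detect a deficit that has gone.

Here is how I would arrange the study.

1. Order a second set of lesion and sham rats, give them exactly the same surgery, and collect them on day 21. Match their anesthesia, feeding and training to the touchscreen animals.
2. Power the HPLC on that set. For 80% power at a two-sided alpha of 0.05, use n ≈ 16 × (SD/difference)² + 1. Your figures give 16 × (25/80)² + 1, which rounds up to three per group. I would order five per group to cover losses and an optimistic SD.
3. Leave reversals first, and work out the postoperative weeks for discounting and extinction. If either conclusion requires low serotonin, add a collection then. Without it, an absent effect could simply mean recovery.
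4. Include dopamine, noradrenaline and medial prefrontal punches, testing raw concentrations against shams. Medial prefrontal serotonin may rise after your lesion, making it a poor internal reference.
5. Present week sixteen as a measure of recovery, and retain rats with normal values. An animal can be impaired during reversals and have normal serotonin months later.

The day-21 rats will show that your procedure works, but cannot prove that it worked in each touchscreen rat. Treat my percentages as planning values with limited support. Your own two collections will indicate how well they fit your strain, though a small lasting deficit could escape detection.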